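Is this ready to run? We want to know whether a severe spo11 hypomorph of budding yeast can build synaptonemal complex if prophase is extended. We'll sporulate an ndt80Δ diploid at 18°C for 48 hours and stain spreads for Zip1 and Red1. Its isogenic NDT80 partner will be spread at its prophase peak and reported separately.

**Best answer:** A long wait before one measurement often spells trouble, since an early shortfall can be made good in the meantime. Prolonged arrest restores synapsis greatly in some spo11 mutants and scarcely in others, probably through continued break formation. That misleads anyone who reads the result as a ranking of performance in normal meiosis.

You, though, are asking what extra time allows. Recovery is your intended measurement, and arrest alongside an NDT80 strain is the appropriate experiment.

Run it as written. Score at least 100 Red1-positive nuclei per sample, count two or more Zip1 lines as synapsis, and report the two percentages side by side.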